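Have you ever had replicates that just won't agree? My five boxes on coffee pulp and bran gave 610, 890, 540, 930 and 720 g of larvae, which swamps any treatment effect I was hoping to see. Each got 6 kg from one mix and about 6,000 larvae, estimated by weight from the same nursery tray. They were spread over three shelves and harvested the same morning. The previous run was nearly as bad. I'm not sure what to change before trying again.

My best bet is shelf position, followed by uneven stocking. Match the five weights to their shelves, and do the same for the previous run. If you still have the larvae, weigh 100 per box and estimate the number harvested. Similar numbers with different sizes point to growing conditions, while different numbers point to stocking or losses.

- Shelves can differ by several degrees and dry at different rates. Put one box of each treatment on every shelf, include shelf in the analysis, and use a fan to mix the room air without blowing on the boxes.
- Starter doses vary because larvae sort by size and carry frass. Sieve and mix them, count three weighed samples of about 200, and recheck if these differ by more than 5 to 10%. Build each dose from several small scoops.
- Wet pulp drains while standing, so the last boxes filled can be soggy and lose larvae. Aim for 65 to 70% moisture, remix as you fill the boxes in rotation, and fit mesh lids.

Before testing treatments again, run six identical boxes, two per shelf, recording bed temperatures daily. Your coefficient of variation is about 23%, and 10% or less is a reasonable target. If it stays high, switch to more, smaller boxes, each with 500 hand-counted larvae and 500 g of feed.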